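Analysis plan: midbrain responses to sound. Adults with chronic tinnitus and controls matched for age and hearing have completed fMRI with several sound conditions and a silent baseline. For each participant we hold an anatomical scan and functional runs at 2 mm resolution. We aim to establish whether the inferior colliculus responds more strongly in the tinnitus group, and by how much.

We will outline the colliculus twice, using a common atlas template (primary) and hand tracings made blind to group. An increase seen with tracings and their most active voxels can disappear with a template and fixed voxels. Limited evidence suggests that the outline matters most and can affect patients more, which matching would not remedy. Neither outline is known to be more accurate.

Within each outline, we will average the top 10% of voxels by each condition's t-statistic, the top 10% by one omnibus F-test (primary, and used for condition comparisons), and all voxels. Amplitude will be 100 × mean condition coefficient / mean baseline signal in those voxels.

With participants and model unchanged, we will report group means, differences and confidence intervals for all six combinations, varying outline and selection separately. We will compare individual hand-drawn-minus-template differences between groups, since lost significance alone does not demonstrate an interaction. Disagreement will prompt checks of mask volume, registration, temporal signal-to-noise and voxel location.

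A firm claim will require similar direction and size across outlines. Otherwise, we will report the difference as method-dependent. Even a stable increase could reflect reduced sound tolerance.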